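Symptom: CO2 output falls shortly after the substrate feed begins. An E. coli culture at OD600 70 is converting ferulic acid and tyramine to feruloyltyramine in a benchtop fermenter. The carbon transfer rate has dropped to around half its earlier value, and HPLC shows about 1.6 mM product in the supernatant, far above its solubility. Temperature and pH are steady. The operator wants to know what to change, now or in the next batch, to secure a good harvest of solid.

Likely cause: This is the normal overshoot before precipitation. Dissolved product should subside to around 0.2 mM, and respiration usually returns without help in half an hour to five hours.

What to avoid: Do not plan on seeding to cure it. Pure crystals or crude solids added at feed start remove the spike and may help recovery, but the dip still occurs and the final titer is no higher. The resulting broth is also liable to plug the filter.

Action:

1. Allow precipitation to begin spontaneously.
2. Verify that the defined salts medium is at pH 7 and 22–28 °C, and that feeding began after enzyme expression. For OD600 50–75, deliver about 5 mM ferulic acid per hour with a 10% excess of tyramine. Doubling that rate risks early collapse.
3. Watch respiration and residual substrate together. Continued low respiration with rising substrate indicates metabolic failure. Reduce the feed rate if the run is young, and end it if it is well advanced.
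4. Confirm that solid is forming. Dissolve a whole-broth sample in pH 11 buffer, assay it, and subtract the supernatant concentration.
5. Pull the fresh harvest through 16–40 µm sintered glass by vacuum. Do not hold it longer than two days at 4 °C, or it will filter much less well.
6. Give the cake one or two 30–50 mL washes of 2% HCl and dry it.
7. Check the filtrate and assess purity by both mass and HPLC area. Aim for under 0.5% loss and over 95% purity by mass.

Limits: Support for avoiding seeds is modest. If unseeded batches fail, lighter, sieved or later seeding can be explored beside an unseeded control, scored on time to filter and product recovered. Check other products individually. Coumaroyltyramine and caffeoyltyramine can clog filters regardless, and caffeoyltyramine production can depress respiration for good.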